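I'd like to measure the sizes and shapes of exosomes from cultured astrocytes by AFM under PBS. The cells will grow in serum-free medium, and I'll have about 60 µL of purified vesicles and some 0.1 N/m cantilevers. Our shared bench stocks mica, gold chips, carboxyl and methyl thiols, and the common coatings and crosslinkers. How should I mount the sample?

Contaminating serum particles are the usual headache, but your medium avoids them. The harder issue is that you want the dimensions of something deformable, and must grip it to get them. The grip can alter its shape, and can also decide which specimens last long enough to be seen.

For exosomes, the tempting choice is EDC/NHS on gold with your two thiols, because it involves no polycation. Yet that surface flattens them more, probably through hydrophobic contact and direct amide links. It also cuts their volume-equivalent diameter by about half, possibly by bursting or selecting them. You could report astrocyte vesicles as too small, even after correcting for flattening.

Start with poly-L-lysine/glutaraldehyde on mica, which on the little evidence available captures more vesicles and keeps them taller. Cleave the mica and cover it with 100–200 µL of 0.01% poly-L-lysine. Follow with the same volume of 0.2% glutaraldehyde in water, then 15 µL of vesicles in amine-free buffer. Leave each for 30 minutes and rinse well with PBS. Image within a day, describe the shapes as immobilized, and save some stock to verify the sizes by electron microscopy.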